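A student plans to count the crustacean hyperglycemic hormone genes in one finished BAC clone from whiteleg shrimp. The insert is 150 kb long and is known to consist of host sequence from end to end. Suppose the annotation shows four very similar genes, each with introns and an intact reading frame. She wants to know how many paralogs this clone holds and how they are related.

Count the four genes and analyse them as ordinary paralogs.

**1. When would such a count be misleading?**

It misleads when some copies sit inside an integrated virus. The whiteleg shrimp genome holds multiple near-identical copies of a nimavirus of about 280 kb, whose host-like genes appear to inflate the hyperglycemic hormone and innexin counts. Those genes have reading frames and predicted introns too. With copies in unknown surroundings, one therefore aligns the contigs, searches the shared block for viral genes, and reports virus-borne copies separately.

**2. Which fact settles the matter for this clone?**

The whole insert is already known to be host sequence. Every gene being counted lies within it, so none can be inside a virus, and a search for a surrounding viral block would add nothing.

**3. How should she finish the job?**

She should confirm the gene models, align the four sequences, build a tree, and compare it with their order along the insert. She can then report four host paralogs in this clone.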